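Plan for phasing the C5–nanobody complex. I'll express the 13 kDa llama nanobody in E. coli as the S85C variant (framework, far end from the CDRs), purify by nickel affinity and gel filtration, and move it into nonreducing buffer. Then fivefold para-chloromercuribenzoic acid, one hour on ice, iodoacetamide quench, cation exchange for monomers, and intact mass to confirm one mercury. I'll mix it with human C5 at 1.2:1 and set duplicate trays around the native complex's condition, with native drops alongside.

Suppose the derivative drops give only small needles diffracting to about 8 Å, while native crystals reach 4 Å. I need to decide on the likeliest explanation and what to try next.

Let's first ask whether the label weakens binding. Residue 85 lies far from the CDRs, and at crystallization concentrations a typical nanomolar binder would need roughly a thousandfold loss of affinity to dissociate appreciably. That is unlikely, and gel filtration with C5 can check it.

Classical mercury phasing grew up on sturdy crystals of smaller proteins, and it relies on the lattice tolerating the addition. We have a large, flexible complex reaching only 4 Å, probably held by few contacts. With its CDRs facing C5, the nanobody points its far end toward neighboring molecules, where a bulky, charged mercuribenzoate could spoil one of them. One lost contact could explain both the needles and the poorer diffraction.

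The method also needs enough signal. One mercury in about 200 kDa gives anomalous differences of roughly 2%, marginal at 4 Å and of little use at 8 Å.

Our likeliest explanation is therefore an intact complex with disturbed packing. We should first try molecular replacement on the native data, using known C5 and nanobody structures. If we still need experimental phases, we can move the cysteine to other framework positions, microseed from native crystals and rescreen, or soak native crystals with tantalum bromide clusters.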